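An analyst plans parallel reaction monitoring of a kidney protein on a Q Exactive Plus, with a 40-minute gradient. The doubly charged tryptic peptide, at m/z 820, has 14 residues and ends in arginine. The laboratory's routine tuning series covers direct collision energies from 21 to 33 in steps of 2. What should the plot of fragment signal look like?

The series omits the mildest settings, which matters whenever a process has passed its best yield before testing begins. Ketone labelling in natural organic matter, for instance, declines at high reagent doses for reasons nobody has established.

To mislead, however, the range must lie above the optimum. That happens with short, doubly charged, arginine-terminated peptides near m/z 400–460. They usually do best at 10–12, at or near the instrument minimum, so this series would understate their attainable signal.

The present peptide is much longer. For 14-residue peptides of this type near m/z 820, the best direct energy is about 25–28, comfortably inside the planned range. The analyst should expect signal to rise toward the middle settings and then fall, and should run the routine series unchanged, taking the energy at which a clean quantifier fragment is strongest.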